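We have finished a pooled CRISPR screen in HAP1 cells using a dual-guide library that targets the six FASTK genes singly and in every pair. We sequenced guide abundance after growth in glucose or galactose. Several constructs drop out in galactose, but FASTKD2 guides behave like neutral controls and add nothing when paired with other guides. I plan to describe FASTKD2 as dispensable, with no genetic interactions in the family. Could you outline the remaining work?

What stands out is that the gene with no effect in any combination is FASTKD2, and the cells are HAP1. A wild-type HAP1 stock can lack its mRNA and protein. Guides against a silent gene should score as neutral, and each supposed single knockout of a relative would already lack two members. Guide counts cannot reveal this, however well the guides agree. Some laboratories do detect FASTKD2 in HAP1, so you need to test yours.

1. Thaw the exact stock that received the library. Measure all six members by RT-PCR and immunoblot, with 143B as the FASTKD2 positive control and expressing controls for the rest. Blot enriched mitochondria as well as whole cells, and include a mitochondrial loading control.

2. If FASTKD2 is detected in 143B but absent from your stock, mark its single and paired scores as uninformative. Retest those guides in an expressing line, or compare your cells carrying FASTKD2 with cells carrying empty vector.

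3. In that event, report the other scores as coming from a background without FASTKD2, with a bias of unknown size. For important hits, restore FASTKD2 in both parent and knockout. A weaker knockout effect afterward supports compensation.

4. Make individual clones for the hits, and blot the family plus the processing factors MRPP1 and ELAC2. Losing one member can lower or raise other proteins, so a dropout may be partly indirect. Confirm that rescue resets their levels.

5. Compare single and double knockouts for each mitochondrial transcript, measuring precursor and mature forms. A single fitness score can hide relatives cooperating on one RNA and opposing each other on another.

6. Measure mitochondrial translation before blaming poor growth on a depleted RNA.

If the whole family is expressed and its relatives stay level after FASTKD2 is removed, your reading stands for the growth conditions tested.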